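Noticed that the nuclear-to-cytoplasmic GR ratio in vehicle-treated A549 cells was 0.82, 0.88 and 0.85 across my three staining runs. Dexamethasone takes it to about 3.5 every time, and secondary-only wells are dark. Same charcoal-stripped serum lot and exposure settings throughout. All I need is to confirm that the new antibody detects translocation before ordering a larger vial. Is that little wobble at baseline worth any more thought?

No, that wobble needs no more thought. A baseline of 0.82 to 0.88 is very tight for three independent staining runs, and small differences in cell density, background or segmentation would easily account for it. Dexamethasone gives you a roughly fourfold rise every time, which dwarfs that spread.

A ratio just below 1 is also what you would expect for unliganded GR in stripped serum. Together with the dark secondary-only wells and the reproducible nuclear shift, it shows that the antibody detects translocation, so go ahead and order the larger vial.

Ask the supplier for the same lot if possible, particularly if the antibody is polyclonal. Keep a little of the current vial so that, if the lot differs, you can compare the two on vehicle and dexamethasone wells at your usual dilution and exposure. When the new vial arrives, store it as the datasheet directs, and aliquot it if it would otherwise go through repeated freezing and thawing.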